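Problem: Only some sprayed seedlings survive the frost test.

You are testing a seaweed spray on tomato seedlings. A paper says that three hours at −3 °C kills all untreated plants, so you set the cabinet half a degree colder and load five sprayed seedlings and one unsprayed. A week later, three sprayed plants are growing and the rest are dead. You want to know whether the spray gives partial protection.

This run cannot tell you. With three deaths among six plants, a useless spray leaves the control among the dead half the time. Report the counts as inconclusive.

Check how many untreated plants the paper tested near your conditions. If all n died, the one-sided 95% upper limit on survival is 1 − 0.05^(1/n), which is 95% for a single plant. If n is missing, the baseline is unverified. Your extra half degree does not verify it, and half of unsprayed plants might still live. How often this happens is poorly known, so measure it in your cabinet.

Repeat the test expecting some controls to survive. For 80% power at two-sided 5% significance, each group needs about 16p(1 − p)/d² + 2/d plants, where p is the average of the two survival rates and d is their difference. For 90% against 50%, that is 26. If space is short, randomize at least six to each group, which detects only very large effects. Compare the groups with Fisher's exact test, and score both for injury on a scale chosen beforehand.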